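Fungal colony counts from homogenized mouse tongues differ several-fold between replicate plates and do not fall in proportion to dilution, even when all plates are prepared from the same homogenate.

The likeliest cause is clumping. Candida hyphae tangle together and stick to tissue fragments, so each aliquot carries a different number of clumps, and these break apart unpredictably during dilution. Mince the tongue, then homogenize in about 1 mL of cold PBS until no pieces remain, using a rotor-stator or two or three 30 second bead beating cycles with cooling between them. Choose beads of around 3 mm, since fine glass beads rupture yeast. Adding 0.05% Tween 20 to the diluent helps keep cells apart. Avoid straining or spinning out debris, which removes fungus too.

Settling and pipetting come next. Yeast and fragments sink within minutes, and fibers partly block narrow tips. Vortex immediately before every transfer, use wide-bore tips for neat homogenate, and dilute 100 µL into 900 µL with a fresh tip at each step. Spread 100 µL promptly on well-dried agar.

Also check the counting range, aiming for about 30 to 300 colonies. Single-digit counts vary several-fold by chance, while crowded plates undercount because colonies merge. Count at 24 to 48 hours, and include chloramphenicol at 50 µg/mL to suppress oral bacteria.

To distinguish these, plate three dilutions in triplicate, rehomogenize the remainder, and repeat, with a plain yeast suspension alongside. Tighter counts after rehomogenizing indicate clumping, whereas scatter in the yeast control points to mixing or plating. If the mice received antifungals and the neat plates are disproportionately low, suspect drug carryover, and pellet and wash the homogenate first.

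If the scatter persists, fungal qPCR provides a measure unaffected by colony formation, though it also detects dead cells.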